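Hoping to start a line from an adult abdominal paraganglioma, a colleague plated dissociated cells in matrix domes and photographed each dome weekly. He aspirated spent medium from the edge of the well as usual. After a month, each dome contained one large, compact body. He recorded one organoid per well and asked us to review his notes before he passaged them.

Those bodies may be contracted cell networks. In the closely related pheochromocytoma, such clusters form inside the dome, while organoids can emerge outside from about day 14. His photographs would miss those organoids, and his aspirator could remove them. He should scan each well from wall to wall, count outside organoids separately, and exclude dense clusters from yield. He should also feed gently from clear spots and collect medium and floor rinses before dissolving the domes, keeping clusters apart. The evidence is limited, so his scans must establish whether paraganglioma behaves similarly.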